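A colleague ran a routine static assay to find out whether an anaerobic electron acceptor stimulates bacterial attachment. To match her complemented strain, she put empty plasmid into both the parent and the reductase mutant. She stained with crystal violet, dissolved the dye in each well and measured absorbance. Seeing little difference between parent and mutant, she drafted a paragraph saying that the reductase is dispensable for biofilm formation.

That conclusion is premature. Carrying an empty plasmid can enlarge the ring at the liquid surface, whereas anaerobic respiration may build biofilm mostly on the floor. Pooling their dye dilutes the response: if the floor supplies a tenth of the untreated signal, tripling it raises the total by only 20%.

She should repeat the assay with the plasmid-free parent and mutant added, testing every strain with and without acceptor. Before dissolving anything, she should take side and underside photographs and grade ring and floor individually. If the rings are heavy, similar totals cannot rule out a response.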